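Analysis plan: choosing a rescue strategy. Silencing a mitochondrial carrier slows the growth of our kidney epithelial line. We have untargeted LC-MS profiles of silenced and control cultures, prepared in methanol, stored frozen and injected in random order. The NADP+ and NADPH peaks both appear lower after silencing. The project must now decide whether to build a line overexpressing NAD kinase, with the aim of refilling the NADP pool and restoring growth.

Construction will wait until depletion is confirmed. Silencing may change how these cofactors decay or ionize in an extract, so even randomized profiles with concordant peaks can point the wrong way.

We will first review nicotinamide riboside, pentose phosphate intermediates and products of NADP-dependent reactions for contradictions. Whatever they show, we will grow five new cultures per condition, plus protein wells.

Immediately after medium removal, cells will receive cold acetonitrile:methanol:water (40:40:20) with 0.1 M formic acid to halt enzymes. After three minutes on ice, we will add 9 µL of 15% ammonium bicarbonate per 100 µL, since lingering acid destroys NADPH. Extracts will be spun cold and measured that day by targeted LC-MS against fresh curves for each form.

Spare wells from both conditions will receive solvent spiked with each cofactor separately, revealing conversion and recovery, calculated as (spiked − unspiked) / added. Any recovery gap must be much smaller than the claimed effect.

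The deciding endpoint is the summed moles of both forms per unit protein. If its fold-change confidence interval lies below one, construction proceeds. Otherwise, we will reconsider the rescue and report any conflict with the profiles.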